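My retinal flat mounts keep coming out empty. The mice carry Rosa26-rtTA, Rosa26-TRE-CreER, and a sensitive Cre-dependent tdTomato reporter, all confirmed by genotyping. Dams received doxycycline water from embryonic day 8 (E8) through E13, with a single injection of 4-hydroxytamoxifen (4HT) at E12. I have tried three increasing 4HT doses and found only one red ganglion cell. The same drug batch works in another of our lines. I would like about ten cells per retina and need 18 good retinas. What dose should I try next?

The natural next move is to inject still more 4HT, but that will probably give you more empty retinas. The drug can only activate CreER that has been made. An unused Tet-responsive promoter can become uninducible in the early embryo, probably by epigenetic silencing, and with these alleles a doxycycline start after about E5 is too late. Your E8 series therefore says little about the right dose.

Repeat the pilot as follows.

1. Begin doxycycline at E3, timed from the plug. Anywhere from E2 to E4 is suitable, but waiting for visible pregnancy misses the opportunity.
2. Try 1 mg/mL in the water through E13, treating that concentration as a provisional choice.
3. Keep the single intraperitoneal injection at E12. Titrate again from your lowest 4HT dose, using the same doxycycline schedule throughout.
4. Run litters with doxycycline alone for background, and litters with doxycycline from conception plus 4HT as positive controls. Reserve that continuous exposure for controls, because it permits some recombination without 4HT.
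5. Classify retinas as blank, sparse (1–50 cells), or denser, and adopt whichever regimen yields the most that you can trace.
6. Divide the number needed by the pilot's usable fraction. At a fraction of 0.6, collect at least 18/0.6 = 30 retinas from several litters. Roughly a third may remain empty when the regimen is working well.

Should everything still be blank, check the plug and water records and the positive controls before increasing 4HT, since some early schedules also fail. Should the background litters show cells, reduce doxycycline or delay it to E4. Note any clusters, which may come from early clones that remained inducible and need not represent single recombination events.

The timing boundaries are approximate, and silencing has not been measured directly in this line. An E8 group at a matched 4HT dose will show whether timing explains your result. A different reporter would need its own titration.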